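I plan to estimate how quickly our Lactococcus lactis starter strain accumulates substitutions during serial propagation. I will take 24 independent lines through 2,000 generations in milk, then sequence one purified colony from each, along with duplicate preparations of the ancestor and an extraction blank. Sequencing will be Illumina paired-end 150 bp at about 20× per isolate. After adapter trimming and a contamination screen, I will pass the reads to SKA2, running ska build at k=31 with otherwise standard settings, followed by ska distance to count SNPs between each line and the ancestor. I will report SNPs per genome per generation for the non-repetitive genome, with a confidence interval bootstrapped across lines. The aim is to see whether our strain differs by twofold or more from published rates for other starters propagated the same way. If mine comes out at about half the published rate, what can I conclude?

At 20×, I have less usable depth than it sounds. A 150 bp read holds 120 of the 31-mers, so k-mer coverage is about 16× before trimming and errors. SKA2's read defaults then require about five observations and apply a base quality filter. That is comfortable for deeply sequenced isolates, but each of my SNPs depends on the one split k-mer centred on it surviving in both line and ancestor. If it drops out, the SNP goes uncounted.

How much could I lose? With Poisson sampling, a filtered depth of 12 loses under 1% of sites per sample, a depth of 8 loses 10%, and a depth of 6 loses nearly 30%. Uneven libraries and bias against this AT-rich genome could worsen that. Those losses also apply on both sides of the comparison, so at a filtered depth of 6 only about half the sites survive in a pair. Is such a depth plausible for a normal run? One low quality base disqualifies a whole k-mer, and a scattered 3% of such bases would take me from 16 to about 6. There is thus a real risk that a strain with exactly the published rate would appear twofold slower. Neither the distance between ancestor duplicates nor the bootstrap would warn me, since missing sites add no differences and every line shares the bias.

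From this pipeline as written, half the published rate would not show that our strain differs. I will rerun ska build with a minimum count chosen from the ska cov histograms, expecting about three, which in my example restores nearly 90% of sites. As a check on both missed and spurious calls, I will map the same reads to the assembled ancestor. If the two SNP lists largely agree, I will judge the difference from the recomputed rate and its interval.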